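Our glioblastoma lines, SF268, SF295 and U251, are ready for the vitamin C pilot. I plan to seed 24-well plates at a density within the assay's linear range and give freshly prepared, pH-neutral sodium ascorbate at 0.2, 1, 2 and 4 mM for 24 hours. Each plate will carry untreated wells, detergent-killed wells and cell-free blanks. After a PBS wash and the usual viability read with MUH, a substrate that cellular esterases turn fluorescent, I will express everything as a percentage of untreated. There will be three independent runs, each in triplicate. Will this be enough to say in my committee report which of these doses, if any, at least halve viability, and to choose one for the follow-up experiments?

Millimolar ascorbate kills cultured cells mainly by generating hydrogen peroxide in the medium. Its potency therefore depends on cell number and on scavengers such as pyruvate, and these lines could differ considerably in sensitivity. Could the doses miss the active range? They span twentyfold and reach concentrations at which peroxide toxicity is plausible. The question is also which of these doses, if any, halve viability under these culture conditions, so even a resistant line gives a reportable answer.

Interference with the readout is my next thought, because ascorbate directly reduces tetrazolium dyes and resazurin, making dead cultures look alive. MUH, however, becomes fluorescent through ester hydrolysis, which does not depend on a reducing agent. The PBS wash removes nearly all extracellular ascorbate beforehand anyway. The product's fluorescence does depend on pH, but the treatment is neutral and washed away, while fresh preparation limits decay before dosing. Four millimolar sodium ascorbate adds only about eight milliosmoles per litre to roughly three hundred, too little for osmotic injury.

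Might dead cells retain enough esterase to hide killing? Cells with ruptured membranes leak enzymes, and detached cells leave with the wash. The detergent wells show the assay's floor, and the blanks show background hydrolysis. With seeding in the linear range, half the signal should reasonably represent half the viable cell mass, whether through death or slower growth, which is the usual meaning of relative viability.

That leaves precision. Triplicates smooth pipetting error, and three independent runs reveal day-to-day variation. A dose landing close to 50% may remain borderline, but that would be evident from the spread, and choosing a follow-up dose does not require an exact half-maximal concentration.

None of these concerns calls for changing the pilot. I am confident it is enough for the committee statement and for selecting a dose, so run it as planned.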